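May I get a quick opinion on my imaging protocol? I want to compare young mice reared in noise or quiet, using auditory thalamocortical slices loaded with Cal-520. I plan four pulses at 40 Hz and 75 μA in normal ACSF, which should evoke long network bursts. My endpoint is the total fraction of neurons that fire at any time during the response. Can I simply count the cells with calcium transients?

Yes, you can. Such counts mislead when they are meant to identify neurons fired directly by the thalamus, because most responders fire only during network bursts. Your endpoint is total evoked firing, so those cells belong in it, and suppressing bursts would remove much of what you want to compare.

Use the same stimulus, response window and detection threshold for both rearing groups. Keep normal ACSF, divide responding neurons by all loaded neurons in each field, and compare the groups with the animal as your unit.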